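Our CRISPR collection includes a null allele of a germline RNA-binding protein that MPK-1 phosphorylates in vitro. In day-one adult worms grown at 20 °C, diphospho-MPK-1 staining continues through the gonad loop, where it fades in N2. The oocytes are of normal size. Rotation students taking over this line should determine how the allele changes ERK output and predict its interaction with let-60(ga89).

1. Prelabel N2 and mutant gonads with different marker antibodies, pool them for staining, and image one slide with exposure set on N2. This keeps handling differences out of the comparison.
2. Measure early pachytene, midpachytene, loop and proximal oocytes individually. The small oocytes of activated Ras are attributed to early pachytene activation, and loop signal is insufficient.
3. If only the loop changes, take suppression of let-60 seriously. A substrate might carry both signal and negative feedback, so removing it could increase phosphorylation while reducing output. That explanation is unproven for rskn-1, but its loss does combine loop staining with Ras suppression and weak mpk-1 enhancement.
4. Build doubles with let-60(ga89) and weak mpk-1, because these decide the question. Relief of the small let-60 oocytes and further enlargement of mpk-1 oocytes mean that the gene promotes output. An inhibitor gives the converse.
5. Examine every genotype at 20 and 25 °C, since even nulls can vary with temperature.
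6. Seek independent support. Reduced HTP-1 phosphorylation and pachytene nuclei beyond the loop would both fit lower signaling.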